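Take away a whole intervention, and you take away its side effects too. In flies, a genetic switch used to turn on a rescue gene can itself lengthen an already overlong nerve cord, possibly by damaging another gene. Against mutants without the switch, a real rescue can look like nothing.

In chemistry, streams of acid and base that control a soap-like molecule set a shallow pool swirling. The molecule gets the credit, although the streams stir the pool without it, perhaps through density differences.

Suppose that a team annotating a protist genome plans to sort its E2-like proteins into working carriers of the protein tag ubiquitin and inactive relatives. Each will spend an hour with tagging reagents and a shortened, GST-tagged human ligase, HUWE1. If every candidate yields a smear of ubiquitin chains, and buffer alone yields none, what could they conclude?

Buffer lacks everything about a protein, so incidental effects become mixed with the one sought. The candidate's mere presence resembles the switch or the streams, and here it could put inactive relatives on the active list. The evidence is slight, but this ligase can make chains with an E2 variant incapable of carrying ubiquitin.

The team could conclude only that the smear requires each preparation. To label a candidate a carrier, they should show that, without ligase, it picks up ubiquitin through a bond that reducing agent breaks. They should also replace its catalytic cysteine with alanine, and require that an equal dose of this folded but disabled protein give no smear.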